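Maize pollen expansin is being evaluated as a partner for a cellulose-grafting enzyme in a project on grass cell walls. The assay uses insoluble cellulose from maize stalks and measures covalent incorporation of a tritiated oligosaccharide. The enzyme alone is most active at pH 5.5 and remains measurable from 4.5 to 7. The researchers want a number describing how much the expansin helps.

Start with what the counter records. While incorporation is linear, counts after time t are C₀ = B + kvt without expansin and C₁ = B + kvEt with it. Here B is the inactivated-enzyme blank, k converts product to counts, v is the unaided rate and E is the enhancement factor.

Subtracting and dividing gives E = (C₁ − B)/(C₀ − B). Although v cancels, pH does not, because E has its own pH dependence. E can approach 1 exactly where v peaks. The enzyme might loosen cellulose for itself there, but that explanation is untested. A single number obtained at the optimum can thus miss the enhancement altogether.

It follows that E must be measured as a curve. Run both treatments in at least triplicate at pH 4.5, 5.5, 6.0 and 6.8, confirming the mixture's pH and linearity at each. Since a small denominator inflates E, also report the added rate, (C₁ − C₀)/(kt).

Support comes from only one protein pair in vitro. The maize curve needs its own measurement and will not establish cooperation in living walls.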